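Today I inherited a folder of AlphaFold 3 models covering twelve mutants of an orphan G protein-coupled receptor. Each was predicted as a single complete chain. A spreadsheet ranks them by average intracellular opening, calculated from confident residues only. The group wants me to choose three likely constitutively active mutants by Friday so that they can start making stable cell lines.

Taking the top three could commit us to mutants whose floppy C-terminal tails merely landed in the G protein cavity. The predictor can spread the helices around such a tail, so even my confident residues may carry the bias.

I'll inspect the cavities, but the ranking needs new predictions. I'll end every sequence, including wild type, at the same point just beyond helix 8 and generate about 100 models apiece. Mutants that remain wider than wild type make my provisional shortlist, and I'll request a transient signaling assay before we commit.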